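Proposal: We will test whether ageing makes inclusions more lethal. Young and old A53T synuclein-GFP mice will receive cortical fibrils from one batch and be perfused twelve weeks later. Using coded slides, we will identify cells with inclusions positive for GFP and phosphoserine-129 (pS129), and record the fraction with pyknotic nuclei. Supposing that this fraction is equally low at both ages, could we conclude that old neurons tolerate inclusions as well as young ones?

Review: Most readers will worry about variable fibril potency, but the shared batch answers that. My concern is that injury is scored only among cells that still display a particular signal. Where failing cells lack that signal, the sample is enriched for healthy ones, and groups that differ can look alike. Cultures infected with a fluorescent reporter virus show this: dying cells go dark, the most advanced infections are scored as uninfected, and a drug's benefit can be hidden.

The signal at risk here is pS129. For unknown reasons, a small subset of inclusions lacks it, and these often accompany pyknotic nuclei. Death would be understated, and any excess in old mice could go unseen. The proposed conclusion would therefore not follow.

Please define inclusions by intense, compact or flame-shaped GFP, with pS129 concealed and thresholds set on unseeded transgenics of each age. Score pyknosis and pS129 afterwards. Report, per mouse, pyknotic cells over all GFP-defined inclusion-bearing cells, split by pS129 status.

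A claim about neurons also requires cell identities. At twelve weeks, astrocytes may hold around nine in ten inclusions, and they can persist for months, whereas affected neurons typically last about a week. Rotate NeuN, GFAP and Iba1 across adjacent sections, retain unlabelled cells, and add a harvest before 50 days, when neuronal inclusions are still common.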